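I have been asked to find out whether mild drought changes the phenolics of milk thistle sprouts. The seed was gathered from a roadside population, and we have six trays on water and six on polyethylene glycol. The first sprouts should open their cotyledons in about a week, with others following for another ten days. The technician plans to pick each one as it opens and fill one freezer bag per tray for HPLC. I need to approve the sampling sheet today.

Each bag would fill from two sources, quick sprouts first and slow ones later. They will look alike, but a week's difference in reaching that stage can shift phenolics more than a mild stress does. The two groups may also respond differently, and if drought delays some seedlings, the bag's composition could change just because it holds more slow ones.

So I need two bags per tray. I'll fix early and late windows now, pick daily at full cotyledon expansion, and take the same organs every time. Each cohort gets counted, freeze-dried, weighed and extracted separately.

For each compound and class, I'll fit treatment, cohort and their interaction, with tray as a random effect because two bags share a tray. Then I'll compare drought with water within each cohort and report the cohorts' shares of dry mass.

The evidence for this is thin and comes from salted melon, so thistle may differ. If our cohorts prove similar in both composition and response, we can use one bag next time.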